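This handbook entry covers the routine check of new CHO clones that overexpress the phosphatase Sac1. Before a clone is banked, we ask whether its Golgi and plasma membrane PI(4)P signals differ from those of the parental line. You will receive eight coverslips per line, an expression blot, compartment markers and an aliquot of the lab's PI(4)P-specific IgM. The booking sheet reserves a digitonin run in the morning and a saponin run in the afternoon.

The aliquot is an IgM, and anti-lipid antibodies need conditions tailored to each compartment. Two runs would be redundant with dye-labelled recombinant SNAP-P4C, for which warm paraformaldehyde and glutaraldehyde followed by cold saponin shows both pools plus endosomes. For this assay, follow the booking sheet.

1. Put clone and parental coverslips in both runs, because each run needs its own reference.
2. In the morning, fix with 2% paraformaldehyde, quench, and apply 20 µM digitonin for 5 minutes. This gives the antibody access to Golgi lipid.
3. In the afternoon, fix with 4% paraformaldehyde plus 0.2% glutaraldehyde, quench, and use 0.5% saponin on ice. Stay cold throughout staining to preserve the plasma membrane.
4. In both runs, block, add primary and secondary antibodies with washes after each, and post-fix to hold the label in place.
5. Omit the primary from one coverslip per run to reveal secondary background.
6. Score only the Golgi in the morning samples and only the surface in the afternoon samples, since the other pool will be faint regardless of genotype.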